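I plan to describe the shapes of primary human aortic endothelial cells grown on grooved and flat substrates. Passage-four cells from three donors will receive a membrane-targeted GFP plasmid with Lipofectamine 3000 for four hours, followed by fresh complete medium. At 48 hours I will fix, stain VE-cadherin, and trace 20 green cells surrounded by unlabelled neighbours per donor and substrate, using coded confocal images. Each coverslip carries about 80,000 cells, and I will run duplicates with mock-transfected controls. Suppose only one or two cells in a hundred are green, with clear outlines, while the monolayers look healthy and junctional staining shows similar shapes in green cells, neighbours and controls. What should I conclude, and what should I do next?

One or two green cells in a hundred would be a poor yield for many purposes, but I only need outlines. On a coverslip of 80,000 cells, that gives roughly 800 to 1,600 labelled cells, and I need 20 per donor and substrate. Nearly all should have unlabelled neighbours, which is what lets me assign an edge to a single cell. Higher efficiency would make that harder and could injure the monolayer.

My real concern is whether the green cells are representative. Lipofection tends to favour recently divided cells, and the lipid and plasmid DNA can both provoke stress or inflammatory responses that change endothelial shape. Membrane-targeted GFP could also disturb the cell edge when abundant. If these effects were substantial, though, green cells should differ from their neighbours in the VE-cadherin channel, and they do not. A response spreading from transfected cells could shift the neighbours too, but the mock controls look the same. The mocks do share any effect of the lipid alone, which I cannot strictly exclude, although healthy monolayers nearly two days after a brief exposure make a large one unlikely.

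GFP may also reveal thin overlaps extending beyond the junctions, so its outline need not match VE-cadherin exactly. That is harmless if I trace the same channel throughout. Grooves or alignment may betray the substrate despite coding, but clear outlines leave little room for biased tracing.

I would conclude that the labelling is sufficient and that the green cells are reasonably representative in shape, without claiming they are normal in every respect. Next I will trace the planned cells, leaving the transfection unchanged, and compare grooved with flat substrates within each donor, treating the three donors as my biological replicates.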